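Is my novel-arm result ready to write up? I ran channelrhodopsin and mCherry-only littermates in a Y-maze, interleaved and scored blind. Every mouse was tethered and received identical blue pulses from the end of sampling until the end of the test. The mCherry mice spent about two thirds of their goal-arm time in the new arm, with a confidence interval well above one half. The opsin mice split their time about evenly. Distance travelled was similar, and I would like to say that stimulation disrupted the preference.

Dismissing this as a light artefact would throw away an interpretable result. That worry applies when pulses during the delay and test pull the opsin-free animals down to chance as well, perhaps by distracting them. With everyone at 50%, the assay has failed and cannot show whether memory was impaired or spared.

Your mCherry mice received the same pulses over the same period and still clearly favoured the new arm. The light alone therefore left a preference for stimulation to remove, and the standard analysis applies.

Report the control comparison against 50% first. Then compare the two groups directly, for example with Welch's t-test on one score per mouse, and give the difference with its confidence interval. You need that direct comparison because one group beating chance while the other does not is insufficient by itself. Include your locomotion data too.

If the difference holds, write that stimulation during the delay and test reduced spatial novelty preference. Name both periods, since your design does not distinguish them. You do not need to switch tasks.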